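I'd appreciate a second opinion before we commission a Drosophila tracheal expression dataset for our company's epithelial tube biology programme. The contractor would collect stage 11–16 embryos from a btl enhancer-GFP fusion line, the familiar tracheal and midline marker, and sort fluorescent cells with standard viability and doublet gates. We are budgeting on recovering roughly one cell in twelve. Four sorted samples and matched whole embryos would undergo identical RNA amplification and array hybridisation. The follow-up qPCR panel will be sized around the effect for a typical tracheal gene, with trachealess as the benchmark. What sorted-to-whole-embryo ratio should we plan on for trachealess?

If one cell in twelve is collected, a transcript confined to those cells can be enriched about twelvefold, assuming similar RNA content per cell and representative dissociation. That is a ceiling, and I need to know how much of it trachealess can reach.

An embryo has roughly 1,600 tracheal cells and a few hundred midline cells among several tens of thousands, so one in twelve looks generous. What else would glow? Yolk and gut material autofluoresce, and standard viability and doublet gates need not remove it. An enhancer fragment can also label cells beyond its advertised pattern, and GFP persists after transcription stops. Hitting the budgeted yield could therefore mean that only about half the sorted cells are tracheal.

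Then I consider trachealess RNA that never enters the gate. The gene is also expressed in the salivary duct and parts of the nervous system, and it switches on before btl, so the youngest tracheal cells may contain plenty of transcript but little mature GFP. Older tracheal cells sit in tightly joined tubes and may be discarded as clumps. All of these still contribute to the whole embryo reference. If the gate captures a third to a half of the transcript, the true ratio is four to six.

Identical amplification should cancel much of the sequence bias, but it will not cancel array background, which tends to compress ratios. Four replicates improve precision without restoring any lost enrichment.

I would plan on about threefold for trachealess on the arrays, with two to six plausible, and size the qPCR panel to detect twofold. I am confident that twelve is too optimistic, though much less sure of the exact figure. Before commissioning, I would ask for one pilot sort, gated against GFP-negative embryos, with trachealess measured by qPCR on unamplified RNA.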